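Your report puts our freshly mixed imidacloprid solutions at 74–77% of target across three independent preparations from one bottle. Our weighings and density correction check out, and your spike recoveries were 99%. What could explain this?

The likeliest explanation is that the product you are drawing from the bottle contains only about three quarters of the labelled concentration. Three preparations agreeing so closely point to something they share, and your checks leave the bottle as the main suspect. If it is a suspension concentrate, the imidacloprid may have settled, leaving a weak upper layer. Otherwise, it could be old, badly stored, previously diluted or supplied under strength.

To check, sample the top before shaking, then feel the bottom with a rod for sediment. Break up any cake, shake for several minutes and sample again. Send us both, ideally with some from an unopened bottle of another lot, so we can assay the concentrates directly. If mixing restores the expected value, settling was the cause. If the mixed sample stays low and the new lot passes, the bottle is under strength. I would replace it either way if much has been used, since drawing off a weak layer leaves the remainder too strong.

If both lots read low, our calibration is the next suspect. A 99% recovery would not reveal a faulty standard if the spike and calibrants came from the same stock, so we would check against an independently prepared certified standard.

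If the concentrates all pass, look at sampling and extraction of the diluted solutions. Imidacloprid dissolves in water to only about 0.6 g/L, and undissolved particles can settle or be filtered out while a dissolved spike recovers perfectly. Sampling while stirring and dissolving the whole aliquot in acetonitrile before filtering would fix that.

Meanwhile, don't compensate by adding a third more product, because the shortfall may change as the bottle empties. Report any completed tests using measured concentrations, as these fall outside the usual 80 to 120% of nominal, and have one new preparation analysed before your next run.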